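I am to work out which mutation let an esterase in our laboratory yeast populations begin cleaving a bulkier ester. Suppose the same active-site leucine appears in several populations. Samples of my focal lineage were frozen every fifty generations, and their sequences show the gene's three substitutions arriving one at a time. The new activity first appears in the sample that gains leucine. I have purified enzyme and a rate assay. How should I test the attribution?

A recurring residue would worry me if my ancestors were inferred from living descendants. In plant methyltransferases, a substitution can reproduce an ancestral shift yet leave that branch when more homologs enter the reconstruction. But my ancestors are in the freezer, and their sequences record the order of mutations directly, so ordinary mutagenesis is enough.

I will put leucine into the enzyme from the preceding sample and assay it beside its parent and its successor on both esters. If it reproduces the shift, I will credit it with the change in this lineage.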